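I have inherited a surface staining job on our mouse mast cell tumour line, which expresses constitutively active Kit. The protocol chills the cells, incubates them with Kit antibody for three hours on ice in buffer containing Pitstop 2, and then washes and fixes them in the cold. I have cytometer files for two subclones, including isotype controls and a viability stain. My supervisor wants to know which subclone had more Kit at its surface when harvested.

The usual approach is to trust that the receptor stayed put and compare fluorescence, and its flaw is that a clathrin inhibitor alone can fail to hold mutant Kit. In warm cells, the receptor apparently switches to raft-mediated entry and is degraded in around three hours. For an incubation at 37 °C, I would pair 50 µM Pitstop 2 with 1 µg/mL filipin. Since not every lab sees the same behaviour, I would also verify membrane staining and survival of the mature band.

But these cells stayed cold from harvest to fixation. On ice, both clathrin-dependent and raft-dependent uptake effectively stop, as does delivery to lysosomes. The temperature held Kit in place, so there was no working route into which Pitstop 2 could divert it. I have no reason to repeat the staining with filipin.

I will analyse the files in the standard way. I will gate on single, viable cells, subtract each isotype median from the corresponding Kit median, and compare the subclones across replicates acquired at identical settings. The consistently brighter one had more surface Kit.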